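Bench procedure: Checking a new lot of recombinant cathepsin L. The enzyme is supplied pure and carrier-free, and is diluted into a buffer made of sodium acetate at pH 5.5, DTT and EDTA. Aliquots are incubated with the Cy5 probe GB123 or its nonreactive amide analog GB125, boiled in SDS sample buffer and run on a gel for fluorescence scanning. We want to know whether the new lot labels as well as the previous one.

A fluorescent band on a denaturing gel shows that dye has stayed with a protein, which usually means that the warhead reacted. A known exception arises when serum albumin is present, as with cells labeled in complete medium. Non-quenched Cy5 cathepsin probes then give a strong band near 66 kDa even without a working warhead, whereas the quenched probe gives a weak one. These reactions contain carrier-free enzyme in a buffer with no serum or albumin, so that exception does not apply. Read the gel in the ordinary way.

1. Dilute both lots to the same protein concentration and allow them the same time in buffer. The active-site cysteine must be reduced, and unequal handling would bias the comparison.
2. Pretreat one aliquot of each lot with JPM-OEt and the others with matching DMSO. The inhibitor confirms that labeling requires active enzyme.
3. Add GB123 to an inhibited and an uninhibited aliquot, add GB125 to a third, and leave a fourth without probe. Keep concentrations and times identical between lots so that intensities are comparable.
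4. Stop the reactions by boiling in sample buffer and load equal amounts on one gel. Run unreacted probe clear of the protein region so that it does not add to the measurement.
5. Scan below detector saturation. Expect GB123 to label the enzyme at the size given on its data sheet, and expect the inhibitor to remove most of that signal.
6. Confirm that the GB125 and no-probe lanes are essentially blank. A strong band in either is a real anomaly here, so check for spillover, mislabeled tubes or contamination.
7. Subtract local background and divide the new lot's enzyme signal by the old lot's. A ratio near one, within replicate variation, indicates comparable labeling.

There is no need to allow for an albumin band or to switch to a quenched probe.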